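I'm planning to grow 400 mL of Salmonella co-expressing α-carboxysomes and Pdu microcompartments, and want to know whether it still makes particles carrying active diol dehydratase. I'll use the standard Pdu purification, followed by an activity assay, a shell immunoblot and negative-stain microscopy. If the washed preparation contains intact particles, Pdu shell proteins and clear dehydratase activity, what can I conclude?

You are taking one preparation from a mixed population, so ask whether it could leave out the thing you want. Selective recovery misleads when the target ends up in the waste. In these cells, each compartment's purification recovers its own enzyme activity and none detectable from the other, which is why a full cargo inventory takes both protocols on a split culture, with both enzymes assayed in each.

Your only target, though, is dehydratase, and the Pdu procedure is the one known to recover it from co-expressing Salmonella. The ordinary reading holds: that result would support the conclusion that your strain still makes compartments carrying active dehydratase. Run the single purification as written and report it that way.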